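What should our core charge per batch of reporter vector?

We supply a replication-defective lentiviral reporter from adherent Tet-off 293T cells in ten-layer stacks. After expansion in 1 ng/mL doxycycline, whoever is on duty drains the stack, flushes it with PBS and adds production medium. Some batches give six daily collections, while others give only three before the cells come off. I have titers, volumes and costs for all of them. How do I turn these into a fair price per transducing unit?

Divide total batch cost by the units you can deliver, but fix the induction first, because your present yields may build an avoidable loss into the price.

The PBS flush is the likely problem. Washing these producers tends to reduce their cumulative output and increase its spread. They attach weakly, and each operator probably loosens them to a different degree, which changes how many collections a stack survives.

You do not need the flush to lift repression. Carryover equals starting concentration × retained volume / (retained volume + added volume). With 25 mL left behind and 1,225 mL added, 1 ng/mL becomes 0.02 ng/mL, apart from drug held in cells. The following exchange dilutes it further.

Run your costing batches like this:

1. Seed about 20,000 cells/cm² and grow them with doxycycline for 96 hours. Do not budget for poly-L-lysine, which is unlikely to help.
2. Drain gently, with no rinse of any kind.
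3. Straight away, slowly add warm, doxycycline-free complete medium at 0.16–0.24 mL/cm², roughly 1,000–1,500 mL per stack.
4. Level the medium across the layers and incubate.
5. Discard the supernatant at 24 hours and refeed.
6. Harvest and refeed at 48 hours and daily afterward, stopping when detachment is substantial. Measure infectious titer and detached cells every time.

For each stack, add up titer × harvest volume and multiply by your downstream recovery fraction. Your break-even price is the combined cost of these batches divided by their combined recovered units. Include several operators, and use full stacks, since ten layers can yield around a quarter less per area than one.

Evidence for omitting the wash is limited, so do not promise a particular saving yet. If your line induces slowly while staying attached, compare replicate washed and unwashed stacks on cumulative yield per cm². Early titers alone can favor the wrong procedure.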